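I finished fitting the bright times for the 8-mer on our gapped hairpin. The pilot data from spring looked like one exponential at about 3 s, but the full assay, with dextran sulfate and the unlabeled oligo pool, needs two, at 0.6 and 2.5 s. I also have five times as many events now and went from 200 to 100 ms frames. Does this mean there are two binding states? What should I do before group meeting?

Not yet. Two exponentials show that the events are heterogeneous, but you changed both the chemistry and your ability to detect a fast component. The 2.5 s component is probably your spring population. My best bet for the 0.6 s one is the pool. Complementary oligos at a few hundred nanomolar can shorten a probe's stay in a gap, probably by displacing it, even without a toehold. That doesn't happen in every system, so check with step 5. They could also occupy part of the gap and change the probe's pairing or stacking. Or the fast component could have been there all along, or come from nonspecific sticking or split events.

I would work in this order:

1. Make the datasets comparable. Sum pairs of frames to get 200 ms, rerun detection with the spring settings, and repeatedly subsample to the pilot's event count. If the fast component usually disappears, the pilot could simply have missed it.
2. Check for split events. Dimmer 100 ms frames can drop below threshold, so vary the threshold and bridge gaps of one or two frames. A real lifetime should barely move.
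3. Fit unbinned durations by maximum likelihood, accounting for the minimum detectable duration. Compare models by BIC, and bootstrap over sites for errors on lifetimes and fractions.
4. Look at individual sites. Separate fast and slow sites suggest defective hairpins or surface effects, while both lifetimes at each site suggest alternative binding modes or changing occupancy. Similar short events away from hairpins indicate sticking.
5. If you can get an afternoon on the microscope, record plain buffer, dextran sulfate alone, pool alone and both, all at 100 ms and the same power. If the pool is responsible, titrate matched and single-mismatch oligos separately and plot the inverse of the population-weighted mean bright time against concentration. A steady rise, steeper for the match, suggests displacement, while fixed lifetimes with shifting fractions suggest distinct configurations. Add a half-power movie to check for bleaching.

If time is short, do the first and fourth steps, plus one movie omitting only the pool if you can. Show both survival curves on a logarithmic y axis with fits and residuals, and say that the full assay has a second kinetic component whose origin you are testing.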